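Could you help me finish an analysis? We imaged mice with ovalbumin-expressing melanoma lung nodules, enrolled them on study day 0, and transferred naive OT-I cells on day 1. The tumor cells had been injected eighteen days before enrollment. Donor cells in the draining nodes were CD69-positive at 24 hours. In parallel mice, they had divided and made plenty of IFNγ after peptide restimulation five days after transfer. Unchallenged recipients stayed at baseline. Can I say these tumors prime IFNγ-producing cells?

Go ahead with the ordinary comparison against unchallenged recipients, and report that these tumors support priming. A strong day 1 response is suspect when the day is counted from tumor injection, because freshly injected, dying cells may activate antigen-presenting cells. Your day 1 falls nineteen days after injection, well beyond that window, so you have already tested established nodules.

First, gate on live donor CD8 cells and set the IFNγ boundary using samples incubated without peptide. Next, calculate each mouse's percentage of CD69-positive cells at the early harvest, or divided and IFNγ-positive cells at the later one. Then plot individual animals and give the differences from controls with confidence intervals. You do not need a new series of transfer dates to support this claim.

Established lung melanomas can trigger recognition with little IFNγ, but laboratories disagree on how general that is, and it gives you no reason to discount your observation. Check that the result holds in your usual independent repeat, and state the line, antigen and tumor age in your conclusion.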